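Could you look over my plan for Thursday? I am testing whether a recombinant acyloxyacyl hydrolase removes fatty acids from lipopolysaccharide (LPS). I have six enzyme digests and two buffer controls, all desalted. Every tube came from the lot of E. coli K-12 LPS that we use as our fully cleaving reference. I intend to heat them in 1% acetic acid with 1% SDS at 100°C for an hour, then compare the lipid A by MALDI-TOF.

A hasty reading would credit every missing acyl chain to the enzyme, although acid can remove some too. Your buffer controls cover that, and your hydrolysis plan is sound.

I would ask for more if these were unfamiliar strains. Conditions that release lipid A from one strain can leave a relative's LPS largely intact, possibly because their cores differ, and MALDI barely detects the uncleaved material. A new strain therefore needs a gel check, stronger hydrolysis in stages if it resists, and then confirmation by a second method.

Your tubes, however, all contain one lot already known to cleave, and this enzyme removes acyl chains without altering the core sugars. There is no strain difference to investigate, and extra acid would only add damage.

Heat all eight tubes together for the planned hour, recover the lipid A identically, and acquire spectra with the same settings. Look for losses of laurate (182 Da) and myristate (210 Da), and attribute to the enzyme what exceeds the losses in the controls.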